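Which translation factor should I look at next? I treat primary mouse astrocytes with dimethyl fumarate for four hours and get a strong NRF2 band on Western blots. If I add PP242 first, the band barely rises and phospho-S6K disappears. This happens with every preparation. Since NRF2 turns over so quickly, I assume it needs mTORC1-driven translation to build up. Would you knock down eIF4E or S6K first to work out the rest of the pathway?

Best answer: Blots like yours arise when a compound interferes with anything NRF2 needs in order to accumulate, whether or not that is its advertised target. Losing phospho-S6K shows that mTORC1 was inhibited, but leaves open why NRF2 stayed low. An off-target effect would repeat in every preparation too.

In HEK293T cells, PP242 can block induction while Torin1, rapamycin and starvation leave it intact, so fast turnover does not imply a need for mTORC1. That evidence is thin, lacks genetic confirmation, and other labs' results are mixed. Check your astrocytes before ordering either knockdown.

1. Run vehicle, PP242, Torin1, rapamycin, and serum and amino acid starvation together, each with and without four hours of dimethyl fumarate. Start with 250 nM Torin1 and 20–100 nM rapamycin. Torin1 is the crucial arm because it hits the same active site with different chemistry, whereas rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity. Keep oxygen constant, since hypoxia can weaken induction.

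2. Blot NRF2, phospho-S6K and phospho-4E-BP1, plus phospho-AKT Ser473 if you will discuss mTORC2. Titrate PP242 and Torin1 until they suppress these markers equally.

3. For each treatment, subtract loading-normalized NRF2 without activator from that with activator. Test this difference directly against the vehicle difference.

4. If only PP242 blocks induction, report a probable off-target effect. If Torin1 does too, mTOR is plausible and deserves genetic confirmation.

5. Then block degradation with 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal accumulation argues against reduced synthesis. Reduced accumulation still won't tell you which target is responsible.

For now, you can say that PP242 prevented induction, possibly independently of mTOR.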